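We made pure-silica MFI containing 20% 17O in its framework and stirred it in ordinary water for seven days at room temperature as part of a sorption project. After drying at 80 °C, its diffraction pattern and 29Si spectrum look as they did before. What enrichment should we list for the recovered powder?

Even in hydrophobic zeolites without detectable silanols, a little water enters, and silicon–oxygen bonds break and re-form. The structure survives while its oxygen changes, so neither check establishes enrichment.

If a fraction f is replaced from excess water of isotope fraction xw, the initial enrichment x0 becomes x = (1 − f)x0 + f·xw. Here xw is nearly zero. Taking f as roughly a third, a guide inferred from uptake, predicts about 13%. Before listing a value, compare the dried powder's mass-normalised, short-flip-angle 17O MAS intensity with a known standard.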